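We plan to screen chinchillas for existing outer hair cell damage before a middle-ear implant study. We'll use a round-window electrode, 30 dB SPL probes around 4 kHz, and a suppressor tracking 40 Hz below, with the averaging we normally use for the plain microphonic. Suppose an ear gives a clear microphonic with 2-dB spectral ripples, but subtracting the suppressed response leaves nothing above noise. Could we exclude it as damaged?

**Best answer:** You would be inferring the state of individual cells from their combined output. Whenever contributors behave differently, the quiet ones dilute an effect and the opposing ones erase it. Mutant kidney cells, for example, can have excess contraction signaling just before division, yet an extract of all stages looks normal.

Yours is the opposing kind. The suppressor picks out the probe's traveling-wave peak, where adjacent groups of hair cells are out of step. Even a sound ear leaves a residual about 18 dB below the plain microphonic. The ripples promise nothing larger, since a component that small can produce them. Matching your usual signal-to-noise ratio would take about 125 times the averaging, so your rule could reject healthy animals.

Screen with the suppressor at the place of interest, 4 kHz at 55 dB SPL, and the probe near 1.9 kHz. The residual then comes from cells at the 4-kHz place whose currents reinforce each other, and is only about 8 dB down. Allow roughly 13 times your normal averaging, and confirm that healthy ears clear the noise by at least 6 dB before excluding any animal.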